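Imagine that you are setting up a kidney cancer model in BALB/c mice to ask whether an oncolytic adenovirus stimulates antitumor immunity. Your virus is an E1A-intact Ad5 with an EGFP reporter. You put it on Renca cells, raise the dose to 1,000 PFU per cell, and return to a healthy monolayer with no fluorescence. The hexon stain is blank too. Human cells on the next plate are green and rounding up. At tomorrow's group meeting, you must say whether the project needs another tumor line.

You cannot say until you have measured E1A. Everything you looked at can be negative when the virus enters and stalls after early transcription. A mouse line in that state may still display more MHC I and CD80 and form treatable tumors.

Repeat the infection at 0, 10, 100 and 1,000 PFU per cell, with your human control and a carryover sample washed straight away. Blot for E1A on days one and two, checking weak signals by RT-qPCR with and without reverse transcriptase. New E1A means Renca stays. It goes only if the highest dose yields none and your positive control works.

If it stays, measure both surface markers on all live cells near 100 PFU per cell. Never select green events. Report the treated-to-mock ratio of background-subtracted medians from three independent runs.

Because this behavior is documented for just one line and backbone, test efficacy in immunocompetent mice against vehicle, UV-inactivated virus and any unarmed counterpart, and include CD8 depletion. For oncolysis or spread, you would still need another model.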